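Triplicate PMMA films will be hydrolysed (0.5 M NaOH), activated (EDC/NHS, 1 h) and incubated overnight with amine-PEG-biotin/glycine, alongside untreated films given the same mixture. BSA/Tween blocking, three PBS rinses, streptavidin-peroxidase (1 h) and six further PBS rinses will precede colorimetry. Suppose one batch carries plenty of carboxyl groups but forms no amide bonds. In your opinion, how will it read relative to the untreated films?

Let's imagine this batch gave a convincing colour and we wrongly called it coupled. The untreated films lack the extra carboxylates, so they couldn't reveal binding caused by charge. The suspect step would be the overnight incubation, when protonated amine-PEG-biotin could pair with the negative surface.

Would it stay there? Each molecule has just one positive charge on a very soluble chain. It then faces blocking and three rinses in roughly 150 mM salt, where sodium ions vastly outnumber it. A single ion pair exchanges quickly under those conditions, so little biotin should remain when streptavidin arrives. We would worry much more with a polyamine or water-only rinses.

Could the enzyme conjugate itself stick, or reagent lodge in a swollen surface? Streptavidin and peroxidase have no strong general attraction to a blocked anionic surface in PBS, and mild hydrolysis of PMMA modifies only a shallow layer. With six further rinses, either contribution should be small beside a real coupling signal.

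So we should expect the failed batch to read near background, about the same as the untreated films, and possibly slightly lower because it is more hydrophilic. Carboxyl groups alone should not make it look successfully biotinylated.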